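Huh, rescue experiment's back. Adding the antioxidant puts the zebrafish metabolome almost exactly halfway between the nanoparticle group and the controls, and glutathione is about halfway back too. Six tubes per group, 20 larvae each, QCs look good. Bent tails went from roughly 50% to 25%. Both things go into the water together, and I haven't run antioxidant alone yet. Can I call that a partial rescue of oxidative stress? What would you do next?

You can call it partial rescue of the phenotype and average metabolic changes, consistent with reduced oxidative stress, provided it holds with dishes as the replicates. But everything moving halfway is also just what you'd expect from a lower effective dose. In the same water, the antioxidant could aggregate the particles, coat them or bind released metal ions. Pools also can't tell you whether every larva improved, since half as many bent larvae per tube could give the same halfway profile.

I'd go in this order:

1. Check the data you have. Plot each metabolite's log fold change with cotreatment against its change with particles alone, both relative to control. A tight line with a slope near 0.5 fits reduced exposure or fewer affected larvae, though it can't exclude an upstream rescue. Redox metabolites recovering while other changes persist would favor a specific effect.

2. Mix particles and antioxidant in medium without fish. Compare size by DLS, settling and pH against particles alone at 0 and 24 hours, plus dissolved metal if relevant.

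3. Repeat with control, antioxidant alone, particles alone and both, using six dishes per group across three clutches. Add an arm pretreated with antioxidant for a few hours and rinsed before exposure. Protection there argues for action in the fish, although failure could just mean it wore off. A half-dose particle arm shows whether less exposure mimics your rescue.

4. From that repeat, score and profile about 12 larvae per main group individually, including bent and straight ones. See whether cotreated fish are all intermediate or split into affected and control-like. At 4 to 5 dpf, one larva can match a pool's coverage on a sensitive LC-MS. This varies between labs, so first compare one, two and ten, and pool by phenotype if you lose features or glutathione.

5. Measure burden in rinsed, hatched or dechorionated larvae, by ICP-MS if the particles contain metal. Less damage at the same burden is your most persuasive result.

6. Measure oxidation directly, using the GSH/GSSG ratio and a lipid peroxidation marker. Extract with N-ethylmaleimide so glutathione doesn't oxidize during preparation.

If your antioxidant is N-acetylcysteine, the glutathione recovery is weak evidence by itself, because you're supplying its precursor. It also binds metals and acidifies the medium, so adjust the pH and confirm with an unrelated antioxidant such as Trolox.

Should the two prove inseparable in the water, knock down nrf2a instead. Greater sensitivity to the particles would support oxidative stress without adding anything to the medium.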